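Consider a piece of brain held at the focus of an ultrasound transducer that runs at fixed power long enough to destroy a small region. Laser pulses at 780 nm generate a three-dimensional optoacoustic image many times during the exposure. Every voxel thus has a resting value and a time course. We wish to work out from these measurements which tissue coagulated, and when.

The signal arises as S ∝ ΓμΦ, the product of Grüneisen parameter, absorption and fluence. With absorption steady, S/S₀ = (Γ/Γ₀)(Φ/Φ₀), where zero denotes baseline. Heating alone raises Γ, giving S/S₀ − 1 ≈ A(1 − exp(−t/τ)). Coagulation adds scattering, probably cutting Φ, so the core can decline and end below its neighbors. Gain therefore cannot identify damage.

Instead, fit that curve to averages over concentric focal shells during sonication. Shells whose rise breaks off and fits poorly indicate the lesion, and the central downturn suggests onset. Findings vary among groups, so verify this histologically.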